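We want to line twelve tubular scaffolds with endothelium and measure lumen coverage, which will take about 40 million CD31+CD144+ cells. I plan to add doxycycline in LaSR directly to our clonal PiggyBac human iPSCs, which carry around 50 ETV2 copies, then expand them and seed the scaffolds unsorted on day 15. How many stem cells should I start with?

That depends on your induction medium, because LaSR could leave you seeding mostly nonendothelial cells. Such clones come out purer in plain DMEM/F12, and added insulin erodes that purity. Since labs disagree on this, first compare both media for CD31+CD144+ percentage and yield.

Induce nearly confluent monolayers with 1 µg/mL doxycycline for three days, tolerate the losses, and expand on collagen IV in hECSR. The plain route returns roughly twentyfold by day 15. If your pilot favors it, start three million cells to leave a margin. Otherwise, scale from your LaSR yield and sort.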